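Water diffuses about four times as readily in cerebrospinal fluid as in white matter, so a little fluid in an MRI voxel can resemble tissue damage. Enlarged brain cavities may add such contamination while also diluting the fluid's proteins, possibly creating an apparent link between low protein and injury.

In yeast, the volume added before commitment to division is used to judge how long cells hold back. A sluggish grower adds less in the same time, and is wrongly classed as lacking restraint. Each measure answers to a background trait that varies among those being compared.

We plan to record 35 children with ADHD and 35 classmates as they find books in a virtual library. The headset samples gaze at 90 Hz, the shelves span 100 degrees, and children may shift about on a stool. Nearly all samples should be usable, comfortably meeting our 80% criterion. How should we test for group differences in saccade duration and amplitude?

One group may well yield patchier recordings, and a measure sensitive to patchiness would report that as a group trait. Lost samples are the equivalent of cavity size or growth rate. Because a saccade occupies roughly five samples, even a momentary dropout may remove part of it. Fidgety children could then be credited with briefer, smaller saccades than they make, though the evidence for this explanation is indirect.

Meeting the criterion is insufficient, even where most losses are under 1%. Compute percent invalid samples per child, compare groups with a rank-sum test, and check their overlap. Model each outcome by group, age and sex, then again with that percentage as a continuous covariate. ADHD causing the dropouts is no reason to omit it, since they can distort the measurement itself. Report both fits with confidence intervals, and claim robustness only for differences that withstand adjustment.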